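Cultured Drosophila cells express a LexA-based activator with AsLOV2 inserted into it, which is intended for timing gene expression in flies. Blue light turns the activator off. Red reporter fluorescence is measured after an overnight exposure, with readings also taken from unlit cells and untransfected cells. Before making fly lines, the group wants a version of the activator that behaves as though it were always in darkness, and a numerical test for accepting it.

Write the measured fluorescence as F = B + P, where B is autofluorescence and P is accumulated reporter. Untransfected cells give B, so the response is R = (F_dark − B)/(F_light − B).

P sums production over the night, less losses. Any route by which light changes activity therefore contributes to R, and a true dark-state control must interrupt all such routes.

Light excites the flavin, the flavin bonds to Cys450, and Gln513 relays the change to the Jα helix (full-length phototropin numbering). The conventional C450V removes only the bonding step. Flavin photoreduction may bypass that step, although this explanation is unconfirmed, and R can remain around twenty. Q513L acts at the relay that both routes would share, making it the first choice.

An inactive protein also gives R near one. Acceptance thus requires both R ≈ 1 and P close to the parent's dark value.

Results are inconsistent among labs and may not transfer to insect cells. Check Q513L, the parent and the insert-free activator in darkness and at the actual light intensity and duration.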